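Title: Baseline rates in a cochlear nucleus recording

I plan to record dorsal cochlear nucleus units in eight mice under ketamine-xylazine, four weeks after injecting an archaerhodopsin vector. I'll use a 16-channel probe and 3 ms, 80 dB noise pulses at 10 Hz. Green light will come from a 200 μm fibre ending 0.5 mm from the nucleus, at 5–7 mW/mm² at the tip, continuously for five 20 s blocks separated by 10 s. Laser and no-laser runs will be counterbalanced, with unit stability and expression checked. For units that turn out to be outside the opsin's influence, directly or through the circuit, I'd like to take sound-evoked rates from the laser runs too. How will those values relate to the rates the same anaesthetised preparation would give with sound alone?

I'm borrowing a method developed largely in cortex and other forebrain tissue, where it relies on neurons ignoring light unless they carry an opsin, and on blood flow and conduction removing the absorbed heat. The dorsal cochlear nucleus is likewise perfused tissue with no expected sensitivity to dim green light. However, it is superficial, its firing is temperature sensitive, and 20 s of continuous light is long enough for warming to build up, so I should check the dose.

A 200 μm fibre has a face of about 0.031 mm², so 5–7 mW/mm² amounts to only 0.16–0.22 mW. Allowing roughly a few tenths of a degree per milliwatt, I estimate warming below about 0.1°C near the tip, and less at the nucleus 0.5 mm away. Even if firing doubled over 10°C, that would shift rates by under 1%. I would need something like ten times the power before expecting a noticeable change, and repeated blocks won't close that gap because the temperature approaches a plateau.

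The method also assumes that light doesn't stimulate the sensory system or the electrode, which deserves thought in an auditory recording. Optoacoustic clicks need brief, intense pulses, and this weak, steady beam won't produce a meaningful one. Light striking the probe could cause a transient at switching, but there are only ten such edges against about 1,000 noise pulses during illumination, and they are easy to exclude.

For units truly outside the opsin's direct and circuit influence, I therefore expect the laser runs to give the same sound-evoked rates as sound alone in this anaesthetised preparation, within ordinary trial variation. You can use those values, taking the same response windows and matching positions in the pulse train so that adaptation is comparable.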